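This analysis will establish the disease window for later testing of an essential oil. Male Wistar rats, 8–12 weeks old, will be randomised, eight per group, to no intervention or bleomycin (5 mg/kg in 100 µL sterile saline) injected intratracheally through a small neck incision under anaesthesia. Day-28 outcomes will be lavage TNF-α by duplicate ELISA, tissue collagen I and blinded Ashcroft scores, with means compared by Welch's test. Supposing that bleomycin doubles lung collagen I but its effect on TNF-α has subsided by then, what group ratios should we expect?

My controls receive no procedure, so if I wrongly attributed something to bleomycin, the hidden cause would most likely be the anaesthesia, incision or saline. I need to ask whether any of these could still affect the lung four weeks later.

A volume of 100 µL of sterile saline is small for a rat lung and is quickly absorbed, with any irritation settling within days. The incision and tracheal puncture should heal in a week or two, and their scar lies outside the lung tissue being assayed. A brief postoperative check in growth should also have been made up. To distort a doubling appreciably, the procedure would have to add tens of percent to lung collagen, which I find implausible without a complication such as infection or substantial aspiration. Those would more likely affect an occasional rat and be visible on histology. Lavage TNF-α responds more readily to handling, but that response is short-lived and should be gone well before day 28.

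I therefore expect bleomycin-to-control ratios of about 2 for collagen I and about 1 for lavage TNF-α. Ashcroft scores should be clearly higher with bleomycin, though I would report a difference because control scores lie near zero. On these assumptions, day 28 suits testing the essential oil against fibrosis, while testing for TNF-α suppression would need an earlier sample, roughly within the first week.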